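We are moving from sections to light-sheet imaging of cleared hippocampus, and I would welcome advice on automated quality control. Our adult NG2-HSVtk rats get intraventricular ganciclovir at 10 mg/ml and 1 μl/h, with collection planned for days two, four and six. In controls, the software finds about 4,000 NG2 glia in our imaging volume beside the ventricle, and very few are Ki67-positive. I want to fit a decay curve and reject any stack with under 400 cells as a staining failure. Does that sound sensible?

Drop that cutoff and collect earlier, because a successful day-two stack will probably hold fewer than 40 cells. Sparse Ki67 labeling describes undisturbed tissue only. Once killing starts, neighboring NG2 glia divide to fill the gaps, apparently exposing nearly all of them to the continuing infusion in quick succession.

Your daily dose is concentration × flow × 24, or 240 μg. At that level, predict control count × 0.15 after one day, about 600 cells with wide scatter, and less than control count × 0.01 after two. All three of your planned time points would sit at the floor. Try 6, 12, 24 and 48 hours instead.

Judge staining by the NG2 signal on pericytes, which should persist through the depth of the stack. Have the software require an Olig2-positive nucleus in each NG2-positive object, and report each hemisphere separately. Also tally nuclei with Olig2 alone, since a rise would suggest that cells merely lost NG2.

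Not every group gets such thorough ablation, so check one pilot batch against hand-counted sections before committing the cohort.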